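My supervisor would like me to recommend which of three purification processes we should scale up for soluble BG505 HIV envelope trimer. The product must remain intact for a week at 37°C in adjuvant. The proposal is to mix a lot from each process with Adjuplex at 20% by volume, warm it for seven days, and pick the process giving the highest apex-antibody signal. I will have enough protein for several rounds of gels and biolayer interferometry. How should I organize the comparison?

My recommendation will only be as good as that last reading, and I expect it to be background. Adjuplex at this dose and temperature wipes out detectable apex and receptor-site binding of BG505 within three days, even though the protein keeps nearly all of it for a week in warm saline. I could end up ranking noise, or rejecting three good processes. Ranking them in saline would not answer the question either, since the product has to survive in adjuvant.

So I need a workable formulation first. I'd prefer the saponin adjuvant ISCOMATRIX, but BG505 loses about half its binding in that over a week, which still misses our requirement. Cross-linking gives a stable week in either adjuvant, so it belongs in the process.

I'll split each lot and leave half untreated. The other half, at 0.5 mg/mL, gets 5 mM glutaraldehyde for five minutes at room temperature, followed by a quench with 50 mM glycine, pH 7.5. I'll clear out open forms using an affinity column of the antibody F105, then repurify by size exclusion and record the yield.

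Both halves go to 37°C in buffer and in the adjuvant we intend to use. I'll draw samples straight after mixing and on days 1, 3 and 7. Each gets a native gel and interferometry with PGT145 for the apex, VRC01 for the receptor site and F105 for open forms. I won't coat the trimers directly onto plates, as that opens them.

For PGT145 and VRC01, my score is 100 × response / the same preparation's starting response without adjuvant, all in the linear range. I mustn't scale one by the other, or a joint decline would vanish. F105 gets listed as measured, and a blank there won't count as proof of intact trimer. If a signal falls on mixing while the band holds, I'll dilute the buffer and adjuvant samples equally and retest for interference.

Cross-linking can reduce apex binding from the outset, so I'll also compare the absolute signals of treated and untreated halves. Among the processes whose material keeps its trimer band and the binding we need through day 7, I'll recommend the one with the best final yield.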